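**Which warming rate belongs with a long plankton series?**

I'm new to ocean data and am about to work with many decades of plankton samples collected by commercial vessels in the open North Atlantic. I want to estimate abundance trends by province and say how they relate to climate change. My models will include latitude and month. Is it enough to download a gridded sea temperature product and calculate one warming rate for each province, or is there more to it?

These records accumulate wherever and whenever commercial ships happen to sail, so they cover a changing selection of each province. Temperature varies far more between places and seasons than it rises over decades, which means that changes in sampling can create or hide a trend.

In the North Atlantic Drift and sub-Arctic provinces, Continuous Plankton Recorder locations show a different temperature trend from the province over 1960–2017, even after adjustment for latitude and month. They can stay flat or cool while the province warms. The gap can match or exceed the whole warming signal of about 0.01–0.02°C per year. Routes shifting toward colder longitudes are one possible reason, since regression adjusts only for the terms it contains.

So calculate two rates per province:

1. Leave out provinces that are largely ice-covered or extend far beyond the survey.
2. Choose one monthly 1° temperature product, such as HadISST.
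3. Extract the cell-months that match your samples.
4. Separately extract the full provincial grid for the same period.
5. Fit both datasets with temperature = month effect + a × (latitude − mean latitude) + b × (year − start year) + Normal error.
6. Compare b and its 95% interval between the two fits.

Judge by those year slopes. A constant temperature offset does not change a trend, and similar latitude gradients or seasonal cycles do not guarantee similar warming. The comparison detects a mismatch whatever its cause, although it neither explains it nor corrects your abundance trends.

Where the slopes agree, as they do for the recorder on the Northwest and Northeast Atlantic shelves, use the regional rate. For a different survey or period, assume neither outcome in advance. With long recorder series from the two open-ocean provinces, expect disagreement. Your abundance trends are not necessarily biased there, but the cautious first step is to show both slopes and report the plankton results as trends in the samples, without extending them to the province.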